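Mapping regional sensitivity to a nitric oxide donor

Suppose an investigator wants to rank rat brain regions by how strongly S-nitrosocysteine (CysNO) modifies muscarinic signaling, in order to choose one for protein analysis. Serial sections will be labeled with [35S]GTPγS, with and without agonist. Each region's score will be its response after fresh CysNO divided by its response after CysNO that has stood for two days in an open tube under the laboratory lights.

The ranking depends above all on its denominator. CysNO stored in this way leaves rat brain sections with almost no receptor-stimulated binding. Dividing by that remnant gives large, unstable scores, and the top region may simply be the one whose denominator fell closest to zero. A vanished S-NO absorbance offers no protection, since it shows loss of the donor without showing that the solution is inactive.

First, make buffer the reference. If an aged stock is still wanted, assess it as a treatment in its own right. Assign adjacent sections to buffer, fresh donor, aged donor and an equally aged vehicle prepared without thiol. Measure basal and stimulated binding in each, and reject any aged stock that differs from buffer.

Second, prepare the active donor immediately before use and check its concentration by UV absorbance. Apply 1 mM CysNO for 60 minutes during GDP loading, protected from light and without dithiothreitol. Label for 90 minutes at 20°C.

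Third, include 1 mM dithiothreitol during labeling of parallel donor and buffer sections. This reverses the muscarinic enhancement produced by fresh CysNO.

Fourth, repeat the treatment with fresh 0.5 mM S-nitrosoglutathione and fresh S-nitroso-N-acetylpenicillamine, both of which give the same pattern. Include 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP, neither of which does. Together with reversal, these comparisons tie the effect to S-nitrosothiols.

Finally, calculate each region's score as (stimulated minus basal binding after fresh donor) divided by (stimulated minus basal binding after buffer). Do this within each animal, and omit regions whose buffer response cannot be distinguished from noise. Take forward the region with the largest consistent enhancement over buffer that is reversed by dithiothreitol and shared by the other fresh S-nitrosothiols.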